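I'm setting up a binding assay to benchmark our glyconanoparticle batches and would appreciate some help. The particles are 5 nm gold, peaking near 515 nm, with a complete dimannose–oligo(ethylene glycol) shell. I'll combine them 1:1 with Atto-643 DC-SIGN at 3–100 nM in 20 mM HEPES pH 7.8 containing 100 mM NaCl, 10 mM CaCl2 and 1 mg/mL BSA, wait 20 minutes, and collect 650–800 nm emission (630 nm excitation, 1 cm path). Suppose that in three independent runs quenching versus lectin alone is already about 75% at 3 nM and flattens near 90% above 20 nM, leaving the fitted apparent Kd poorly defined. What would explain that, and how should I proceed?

Gold quenches a dye held near its surface, so quenching should track the fraction of lectin bound. If 90% represents complete binding, then 75% at 3 nM means that about 83% is already bound. A simple 1:1 model gives 2.5 nM complex and 0.5 nM of each free partner, for a rough apparent Kd of 0.1 nM. That is plausible for tetrameric DC-SIGN engaging a dense sugar shell. Your lowest concentration would be about 30 times the Kd, so nearly all the points lie on the plateau and barely constrain the fit.

Could the gold simply be absorbing the light? A 5 nm particle has an extinction coefficient of roughly 10⁷ M⁻¹ cm⁻¹ at its peak, and several times less at 630 nm and beyond. At 3 nM, that gives an absorbance below about 0.01 and removes only 1–2% of the signal. Absorption is appreciable by 100 nM, but there it acts on the small remaining fluorescence and shifts quenching by only a few percentage points. It cannot explain the early saturation.

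The explanation is therefore very tight multivalent binding, probably subnanomolar, measured over too high a concentration range. The residual 10% emission can come from incomplete quenching of bound dye or a little inactive lectin.

Extend the 1:1 series downward in twofold steps to about 0.02–0.05 nM, or as low as your signal allows, keeping a few points at 10–20 nM to define the plateau. Retain the BSA and matched lectin-only samples, increase the acquisition time, and let the dilute mixtures reach a steady reading, since they equilibrate more slowly. Fit with the quadratic binding equation to account for depletion, and benchmark batches by the resulting apparent Kd using the same lectin preparation.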